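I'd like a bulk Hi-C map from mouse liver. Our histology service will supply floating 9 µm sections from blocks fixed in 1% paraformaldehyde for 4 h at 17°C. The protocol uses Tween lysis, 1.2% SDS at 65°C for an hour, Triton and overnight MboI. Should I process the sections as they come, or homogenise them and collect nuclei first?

It is sensible to ask whenever an enzyme has to work inside intact material. If much of its substrate lies deeper than it can penetrate, the reaction stays incomplete however good the enzyme is. That is probably why MboI cuts poorly in liver sections thicker than about 10 µm, including ones that micrococcal nuclease digests well.

Yours, however, will be 9 µm, roughly one nuclear diameter, so nearly every nucleus lies at or close to a cut face. Your tissue, fixation and detergent treatment are also those under which MboI is known to work and such sections hold together. Homogenising would add handling to solve a problem you don't have.

Process the sections as they come. Digest overnight at 37°C, fill in with biotin for 2 h at 37°C, and ligate for 8 h at 25°C.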